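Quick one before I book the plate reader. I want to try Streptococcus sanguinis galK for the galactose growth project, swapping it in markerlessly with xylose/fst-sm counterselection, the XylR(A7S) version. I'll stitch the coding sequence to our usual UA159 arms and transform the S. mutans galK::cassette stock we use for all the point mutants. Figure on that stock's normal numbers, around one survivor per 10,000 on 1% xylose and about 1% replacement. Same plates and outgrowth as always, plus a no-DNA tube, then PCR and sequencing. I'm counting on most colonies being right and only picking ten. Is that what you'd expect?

With replacement at 1% and escape at one in 10,000, true recombinants should outnumber escapers about a hundred to one, so roughly 99% of colonies would be replacements. The issue is whether numbers from point mutants carry over to a foreign coding sequence.

The escape rate should carry over. Escapers arise mainly from mutations that disable the toxin or its induction, and those belong to the recipient stock. The stock, plates and outgrowth are unchanged, and the no-DNA tube will reveal an unusually high background on the day.

The donor does differ, since S. sanguinis galK diverges from the native gene. However, the crossovers can occur in the same UA159 arms, and the point mutant donors already have to remove the same large cassette. Carrying about a kilobase of foreign sequence between good arms is routine for S. mutans. Even a tenfold loss of efficiency would leave about 90% of colonies as replacements. If native galK fragments remain beside the cassette, a crossover within them could give a hybrid gene, but the perfectly matched arms should be strongly favoured, and the planned sequencing would expose it.

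The new enzyme could also affect recovery if it caused a buildup of galactose 1-phosphate. That would require galactose, though, and selection here depends on xylose inducing the toxin. There is no evident reason for the foreign kinase to penalise correct clones on the usual plates. How well it supports galactose growth is a matter for the plate reader.

So yes, most colonies are very likely to be right, and ten is ample. Go ahead as planned.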